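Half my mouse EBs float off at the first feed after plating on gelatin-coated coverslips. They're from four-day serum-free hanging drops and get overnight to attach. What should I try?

My best bet is that gelatin isn't giving them enough to grip. It works largely by binding fibronectin from serum, so it performs poorly in serum-free medium, especially on glass. Coat clean coverslips with 0.01 percent poly-L-ornithine for an hour, rinse three times with water, then add laminin at 10 micrograms per mL for two hours at 37 degrees or overnight in the fridge. Don't let the laminin dry. That suits neural differentiation, while fibronectin at 10 to 20 micrograms per mL is a good choice for mesodermal or mixed outgrowth.

The next likeliest cause is feeding too early or too hard. Give them 48 hours undisturbed, then change half the medium by hand, running warm medium down the wall. It helps to plate them in about 100 microliters on the coverslip and top up gently after four hours or so, which keeps them off the surrounding plastic. Press each coverslip down first so it can't float or slide.

To tell these apart, compare gelatin with the new coating in one plate, feeding half of each at 24 hours and half at 48. Nudge the plate under the microscope before feeding. EBs that roll never attached, which points to the coating, while those that hold still but leave with the feed need more time or gentler handling. If the floaters are dark, ragged and shedding cells on every surface, four days in a drop may have exhausted their medium, so move them into fresh medium in suspension on day 2.

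If attachment is still poor, use Matrigel or Geltrex at about 1:100. Plating overnight in 5 to 10 percent serum also works well, provided your experiment can tolerate its effect on differentiation.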